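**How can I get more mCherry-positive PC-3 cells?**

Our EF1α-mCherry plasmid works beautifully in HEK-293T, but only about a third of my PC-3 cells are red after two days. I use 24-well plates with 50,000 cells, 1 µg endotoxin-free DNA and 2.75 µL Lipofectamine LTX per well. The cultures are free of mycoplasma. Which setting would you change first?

**Best answer**

Try a tenth as much DNA with the same 2.75 µL of lipid. Unlike HEK-293T, PC-3 mounts an interferon response to plasmid, so a standard dose can work against you. Cutting it may turn a red minority into a majority, although the immune explanation remains unproven.

Results may vary by construct, so check 0.05, 0.1, 0.25, 0.5 and 1 µg, three wells each, and keep the lowest that gives near-maximal positives. Don't shrink the lipid to preserve the customary ratio. Skip filler DNA too, since it could restore the stimulus you just removed.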